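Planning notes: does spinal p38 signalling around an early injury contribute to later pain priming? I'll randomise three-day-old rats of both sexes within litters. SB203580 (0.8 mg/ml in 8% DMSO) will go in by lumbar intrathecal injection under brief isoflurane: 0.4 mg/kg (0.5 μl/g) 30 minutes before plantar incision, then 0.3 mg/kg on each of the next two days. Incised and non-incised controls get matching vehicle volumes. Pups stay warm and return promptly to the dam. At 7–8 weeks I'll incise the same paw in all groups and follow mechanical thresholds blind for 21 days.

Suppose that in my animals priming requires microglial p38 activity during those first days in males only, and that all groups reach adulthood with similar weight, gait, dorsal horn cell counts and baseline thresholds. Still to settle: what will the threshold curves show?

The curves should show priming prevented or markedly reduced by SB203580 in males, and retained in females.

All groups will start from similar baselines, and thresholds will fall sharply after the adult incision. Rats without neonatal incision should recover first, over roughly one to two weeks. Neonatally incised vehicle rats of both sexes should show a larger, longer-lasting fall. Treated males should track close to the controls without neonatal incision, while treated females should track their primed vehicle littermates.

This follows because dosing covers the incision and the next two days, when males need microglial p38 activity to establish priming. Females establish it without that activity. The drug will be long gone by adulthood, so treated males will still develop ordinary incisional hypersensitivity, losing only the extra component due to the early injury.

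Could three rounds of isoflurane and intrathecal 8% DMSO alter the developing cord enough to distort these curves? Every group gets the same anaesthesia and matching vehicle volumes, so these exposures would not explain a difference between drug and vehicle. Lasting damage from the drug itself is also an unlikely explanation, given the similar weight, gait, dorsal horn cell counts and baseline thresholds.

I'll keep the design and compare threshold time courses and the area of hypersensitivity over 21 days, accounting for litter. The key test is the sex-by-treatment interaction among neonatally incised rats, where I expect a benefit confined to males.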